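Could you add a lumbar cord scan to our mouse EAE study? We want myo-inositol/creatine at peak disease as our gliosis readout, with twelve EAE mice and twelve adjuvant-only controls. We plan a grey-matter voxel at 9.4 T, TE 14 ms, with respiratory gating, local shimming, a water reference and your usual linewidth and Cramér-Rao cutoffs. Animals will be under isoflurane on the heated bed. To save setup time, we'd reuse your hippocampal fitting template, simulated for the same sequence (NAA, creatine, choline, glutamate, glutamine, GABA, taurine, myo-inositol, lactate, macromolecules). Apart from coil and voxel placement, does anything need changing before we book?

Since the sequence and echo time are unchanged, the simulated metabolite shapes should transfer from hippocampus to cord. Breathing motion and field distortion from the vertebrae are harder problems here, but gating, local shimming and the linewidth cutoff address them. Temperature and anaesthesia are handled alike in both groups. Creatine could change at peak disease, but the water reference lets me examine the denominator separately, allowing for oedema.

That leaves whether the template contains what the tissue contains. It has no glycine. That omission is often tolerable in hippocampus, but glycine is a major inhibitory transmitter in spinal grey matter and is several times more concentrated there. Its only visible resonance is a singlet at about 3.55 ppm, within the strongest myo-inositol multiplets at roughly 3.52 and 3.61 ppm. At TE 14 ms, and with the broader lines expected in cord, a fit lacking glycine is likely to assign much of that signal to myo-inositol.

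None of the quality criteria would reliably catch this. Linewidth says nothing about a missing component, and Cramér-Rao bounds assume the model is correct, so the borrowed signal could even make myo-inositol look more precise. Nor can I count on the adjuvant controls to cancel it, because EAE may alter glycine through interneuron injury or changed metabolism. A fall could conceal a real myo-inositol rise, while an increase could be read as gliosis.

The repair needs no extra scanner time. Myo-inositol has other resonances, near 3.27 and 4.05 ppm, which help the fit distinguish it from a singlet, although separation at cord linewidths is not guaranteed.

Go ahead and book with the acquisition as planned, but add glycine, simulated for the same sequence, to the basis set before fitting. Then inspect the fitted correlation between glycine and myo-inositol in the first cord spectra. If they separate acceptably, keep myo-inositol/creatine as the readout. If they trade off strongly, say with a correlation more negative than −0.5, report their sum over creatine for both groups and describe it as a less specific indicator of gliosis.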